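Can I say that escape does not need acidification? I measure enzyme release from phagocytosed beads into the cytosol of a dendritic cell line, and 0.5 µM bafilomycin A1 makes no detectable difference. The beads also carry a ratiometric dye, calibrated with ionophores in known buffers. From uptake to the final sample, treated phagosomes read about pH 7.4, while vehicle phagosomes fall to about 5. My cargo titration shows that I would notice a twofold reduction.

Yes, you can, within the sensitivity of your assay.

Unchanged escape under bafilomycin becomes misleading when the drug leaves some acidification behind. A mild drop may still trigger escape, so the process appears indifferent to pH even though it depends on it. Someone who knew only the dose would have to stop at "strong acidification is not required", then measure pH and try a second neutralising agent such as ammonium chloride.

Your treated phagosomes, however, stay at about 7.4. That reading is calibrated, comes from the cargo beads themselves and covers the whole assay. The vehicle curve also shows that the probe responds when acid is present. There is no leftover acidity to explain the escape, so the ordinary comparison stands and you do not need another drug to interpret it.

I would write, "Escape was not detectably reduced when phagosomes were held at neutral pH, indicating that acidification is dispensable in an assay able to resolve a twofold decrease." Show the pH curves alongside. Experience with this inhibitor varies among labs, so check those curves again if you change cell lines.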